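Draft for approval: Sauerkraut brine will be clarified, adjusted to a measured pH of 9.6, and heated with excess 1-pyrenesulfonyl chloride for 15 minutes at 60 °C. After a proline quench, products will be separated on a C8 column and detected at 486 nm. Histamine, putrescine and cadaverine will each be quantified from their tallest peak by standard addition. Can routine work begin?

Comments: The brine's acidity might seem a threat to labelling, but the pH adjustment removes it.

The draft does, however, trust a chemical conversion to have one outcome, when a second reactive group can open other routes. Lipid biochemists meet this when a venom enzyme preparation, probably contaminated, also removes their product's radioactive phosphate, leaving a by-product that goes unseen.

Histamine's imidazole ring probably opens such routes here, so its signal could be undercounted and partly credited to cadaverine. On C18, fully labelled histamine can give three widely spaced excimer peaks of equal, doubly labelled mass, while linear amines give one. I suspect the same on C8, but the positions need establishing first.

1. Run each amine alone, and a reagent blank, through the whole gradient.
2. Mark every excimer peak that rises with histamine concentration.
3. Look particularly just after cadaverine, and require a resolution of at least 1.5.
4. Sum the confirmed histamine areas in spiked and unspiked brines.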